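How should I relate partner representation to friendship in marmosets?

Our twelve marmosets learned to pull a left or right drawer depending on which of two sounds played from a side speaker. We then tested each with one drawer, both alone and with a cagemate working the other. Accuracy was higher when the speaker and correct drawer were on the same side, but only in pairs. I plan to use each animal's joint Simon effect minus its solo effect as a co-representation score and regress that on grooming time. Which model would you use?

Flat solo scores can arise when an animal trained always to choose keeps pulling whichever drawer remains. With balanced trials, it scores 50% at both compatibility levels. Your score would then subtract an automatic zero, and any link with grooming might reflect ordinary spatial bias.

Before fitting anything, tabulate each marmoset's pulling rate to its own sound (H) and to the other sound (F) in every condition. Accuracy is (H + 1 − F)/2 when the sounds are equally frequent. If both rates approach one, the baseline is uninformative.

In that case, teach go/no-go with a central speaker, rewarding correct pulls and correct waiting. Extend the wait from one second to the full response window, then repeat all conditions, confirming that H clearly exceeds F. The effect may now appear without a partner. Evidence for that is thin and results differ between labs, so let your retest decide.

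Then fit a binomial mixed model with a compatibility × condition × grooming interaction. If the baseline failed and you cannot retest, report that these scores cannot establish co-representation.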